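A microbiologist would naturally assume that a trickle of medium leaves bacteria undisturbed. Yet it can detach the membrane bulges that form on antibiotic-treated cells. Once free, these stop swelling and linger, which probably helps explain why bursting takes longer under flow.

Makers of filtration membranes likewise expect water to protect a fresh molybdenum disulfide coating. Unless briefly dried, however, it can float off in patches, probably because it never settled closely against its support. In both fields, mild handling takes apart the thing being measured.

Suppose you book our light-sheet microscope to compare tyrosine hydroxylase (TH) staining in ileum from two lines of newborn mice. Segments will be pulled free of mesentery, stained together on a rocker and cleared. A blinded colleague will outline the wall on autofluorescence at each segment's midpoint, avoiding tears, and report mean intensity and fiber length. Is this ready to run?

Your specimen also has layers that must stay joined through pulling and washing, and any that let go will be missing from the measurement. The outer muscle can lift like the coating, carrying off the myenteric nerve plexus. Unlike a floating film, this loss can escape the eye and barely show in micrographs. Fiber length falls, and probably mean intensity, so genotype could be blamed for handling. Separately, bright axon bundles entering from the mesentery inflate the mean, and an autofluorescence outline can retain them.

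We ask that you amend the analysis. Still blinded, reconstruct each whole segment as a 3D surface from both channels, and rotate it to find steps where muscle ends. Keep only wall with complete myenteric and submucosal plexuses, rejecting segments that have none. With TH visible, cut out bundles arriving from outside, exclude mucosa and lumen, and measure what remains.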